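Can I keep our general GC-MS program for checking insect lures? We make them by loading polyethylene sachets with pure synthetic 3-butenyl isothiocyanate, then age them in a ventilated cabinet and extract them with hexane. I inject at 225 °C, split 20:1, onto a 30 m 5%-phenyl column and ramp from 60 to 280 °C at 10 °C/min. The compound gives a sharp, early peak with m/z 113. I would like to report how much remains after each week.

Keep your ramp and integrate that peak as usual. Add a fixed amount of internal standard to extracts and calibrants, plot the area ratio against concentration, and read your unknowns from the line. Multiply by extract volume and any dilution to get the mass per sachet. The percentage remaining is 100 × aged mass / mean mass in fresh sachets. Include an unloaded sachet to check for interference and a spiked one to check recovery, and cap the vials promptly because the compound is volatile.

This measurement does become tricky when samples contain sulforaphane, as broccoli extracts do. Sulforaphane can decompose into your very compound during its minutes in a hot column, leaving a broad hump just ahead of its own peak. People with those samples should hold the oven at 150 °C until it elutes and examine m/z 113 over the entire run.

Your sachets were filled with pure synthetic 3-butenyl isothiocyanate, so they contain no sulforaphane to generate more. The peak represents what is left in the lure, and a long hold would only slow your sequence.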